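An answer can be steady within one analysis and still move when the analysis is set up afresh.

Brain scans offer one example. A denoising program makes a random start, then decides which signals to remove. Its ranking against other programs can look firm when participants are resampled, yet flip with a new start.

Tests for weak gene flow between species offer another. With one sequence per species, several three-species analyses can agree on an event that a larger analysis rejects, possibly because each sequence blends two parental copies.

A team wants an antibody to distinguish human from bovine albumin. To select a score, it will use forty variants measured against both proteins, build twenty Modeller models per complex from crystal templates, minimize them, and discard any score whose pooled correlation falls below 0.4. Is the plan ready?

One early decision underlies every repeat, so its contribution to the uncertainty goes unmeasured.

| Case | Repeated | Held fixed |
|---|---|---|
| Scans | Participant samples | Random start |
| Gene flow | Species trios | Reduced design |
| Antibody | Models | Builder |

A good score could therefore miss the cutoff through errors common to the models, which new seeds would not remove.

The plan needs a second builder, since it cannot separate a score's quality from that of the structures. On limited evidence, Rosetta can roughly double FoldX's correlation and reduce offsets between antigens that distort pooled results. Add twenty Rosetta models per complex, including the parent's, with unchanged templates and minimization. Score both ensembles and inspect each albumin separately before pooling. Then select builder and score together, and confirm that selection on unused variants.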